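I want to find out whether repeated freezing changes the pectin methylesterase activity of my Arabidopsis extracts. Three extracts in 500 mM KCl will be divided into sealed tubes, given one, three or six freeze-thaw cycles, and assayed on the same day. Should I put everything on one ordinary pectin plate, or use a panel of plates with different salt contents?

Variation between preparations is the obvious worry, but each extract serves as its own reference. The subtler issue with reading differently treated samples in a common gel is that it evens out their chemical environments, hiding any effect that those environments were sustaining. Seedlings given NaCl are a case in point: their enzyme is probably stimulated by the salt around it, yet once extracted it looks like control enzyme.

That trap requires the samples to have had different environments for the assay to erase. Your thawed aliquots all contain the same buffer, and nothing enters or leaves a sealed tube. They differ only in whatever lasting damage freezing has done, and damaged protein goes into the well as it is.

Use the single ordinary plate. Load equal volumes from each extract's aliquots, incubate overnight at 37°C, stain with ruthenium red, and compare halo area against cycle number.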